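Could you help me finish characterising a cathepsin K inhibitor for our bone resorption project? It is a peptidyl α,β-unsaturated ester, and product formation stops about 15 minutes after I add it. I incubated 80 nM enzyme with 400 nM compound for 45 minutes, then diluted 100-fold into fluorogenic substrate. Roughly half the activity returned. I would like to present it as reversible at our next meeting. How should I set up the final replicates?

What stands out is that a mildly reactive ester had only 45 minutes to react. Binding can stop turnover hours before attachment becomes permanent, so your mechanism is still undetermined.

Keep your concentrations, but dilute after 1 hour and after 12. Cathepsins lose activity on standing, so divide each final rate by that of vehicle-treated enzyme kept just as long. Present it as reversible over that interval only if this fraction holds steady. A fall towards zero suggests slow irreversible inactivation. Twelve hours is only a first guess, so confirm that enzyme and compound survive it, and sample later if recovery keeps dropping.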